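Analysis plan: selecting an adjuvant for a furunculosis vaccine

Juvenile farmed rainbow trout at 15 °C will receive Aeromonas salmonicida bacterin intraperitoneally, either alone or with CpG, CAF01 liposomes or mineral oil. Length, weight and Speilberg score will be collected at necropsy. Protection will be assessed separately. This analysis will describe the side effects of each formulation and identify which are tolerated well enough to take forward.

Speilberg scores arise mainly from the adhesions an examiner sees, so they capture the prominent adhesions that follow mineral oil or CAF01. They stay low at three weeks when plain bacterin commonly causes single pigment spots and bacterin with CpG distends most fish with fluid. Ranking by score alone would hide both reactions.

We will therefore sample at three weeks and again at ten, by which time distension has disappeared. Both samplings will include uninjected and buffer-injected controls kept alike. A blinded examiner will record distension and abdominal fluid, assign the Speilberg score, and grade pigment and adhesions separately from 0 (none) to 3 (extensive).

Each endpoint will be compared with controls within each date. Excess pigment or fluid alongside similarly low scores will count as a reaction missed by the scale. A higher condition factor in distended fish will not be credited as growth, since it probably reflects the fluid's weight.

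Candidates will advance on their combined early and late findings, with the Speilberg score representing adhesions only.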